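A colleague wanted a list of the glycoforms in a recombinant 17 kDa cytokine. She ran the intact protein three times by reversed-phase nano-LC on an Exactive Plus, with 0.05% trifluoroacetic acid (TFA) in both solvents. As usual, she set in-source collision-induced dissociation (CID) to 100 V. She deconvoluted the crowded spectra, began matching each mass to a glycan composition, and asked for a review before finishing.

The assignments should wait, because some masses may be TFA adducts, which split the signal and imitate glycoforms. On this instrument, even maximum in-source CID can leave them untouched.

She should rerun with All Ion Fragmentation (AIF) at its minimum, 10 eV. This activates ions in the nitrogen-filled collision cell and can cut adducts roughly tenfold. The two settings do not share a scale.

If she can spare some separation, she should also replace all TFA with 0.05% difluoroacetic acid (DFA). Together, these changes can nearly eliminate adducts, whereas halving or blending TFA leaves them behind.

The evidence is narrow, so she should compare AIF on and off in triplicate. For strong, medium and weak glycoforms, she should divide satellite intensity by unadducted intensity. Satellites lie n × 113.993/z higher for TFA or n × 96.002/z for DFA, where n is 1 to 3 and z is charge. After checking for increased sialic acid loss (291.095 Da), she can propose compositions for clean isotope patterns that exceed a fixed threshold in every replicate.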